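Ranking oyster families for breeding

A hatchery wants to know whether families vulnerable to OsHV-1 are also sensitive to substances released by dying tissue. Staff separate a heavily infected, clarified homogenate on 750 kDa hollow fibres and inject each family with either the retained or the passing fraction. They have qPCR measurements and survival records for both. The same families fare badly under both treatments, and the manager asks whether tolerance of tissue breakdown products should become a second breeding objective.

First establish whether both treatments measured viral susceptibility. Despite their nominal pore size, these fibres can transmit around a twentieth of the virus, enough to kill susceptible oysters about as readily as the whole inoculum. Multiply the permeate's genome concentration by the injected volume to find the dose delivered. Then prepare fresh permeate at 500 kDa and compare survival against feed and seawater controls, tightening the cutoff if infection persists. This check is essential because that cutoff has little validation. Consider a second trait only if harm remains without detectable infection.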